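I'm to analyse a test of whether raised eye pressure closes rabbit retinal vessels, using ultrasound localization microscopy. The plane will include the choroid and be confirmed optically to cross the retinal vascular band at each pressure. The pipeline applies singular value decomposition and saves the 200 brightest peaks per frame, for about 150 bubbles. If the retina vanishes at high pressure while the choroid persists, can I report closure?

Drifting off the vascular band is the obvious objection, but the optical check covers it. I'm more bothered by admitting signals on strength alone, which can make a weak population look nonexistent. Genome modellers who discard rare DNA contacts lose the very class that positions chromosomes.

My weak population is the retinal bubbles, which clutter and noise probably displace from the list. I could mistake a faint but perfused layer for a closed one.

So I couldn't report closure yet, because a cap can erase that layer even with room for every expected bubble. I'll reprocess with only the cap removed, looking for coherent vessels above the vitreous background. Since that also admits false localizations, measurements must come from frames registered, clutter filtered and noise subtracted before uncapped localization. If the retina stays blank, I'll check sensitivity and slow-flow filter losses before claiming closure.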